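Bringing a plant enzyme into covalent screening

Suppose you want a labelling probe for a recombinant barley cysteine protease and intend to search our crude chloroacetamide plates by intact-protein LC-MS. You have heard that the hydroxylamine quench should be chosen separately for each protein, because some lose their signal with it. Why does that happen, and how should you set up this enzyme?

The cause is unsettled: the quench may destabilise certain proteins or may interfere with detecting them. Among recombinant OTU deubiquitinases, some lose their MS signal with quenched chloroacetamide libraries while their relatives keep it, a finding from day-to-day screening without a controlled comparison. A barley protease lies outside that family, so treat its tolerance as unknown.

1. Prepare plain DMSO, a quenched reagent blank and an unquenched reagent blank. Omit the amine from both blanks and use a nominal 100 µM hydroxylamine quench in one. This separates the quench from the other reagents.

2. Incubate the protease with each under the conditions in step 5, and compare absolute protein signal in one run. Spectra scaled to their tallest peak can hide a loss, and a relative's tolerance is no guide.

3. Keep the quench if its blank preserves the DMSO signal, since it removes reactive ester. Omit it if only the unquenched blank does, which works under either explanation. If neither does, purify the products, because dropping the quench is not enough.

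4. Combine 20 µL of 10 mM amine in DMSO with 20 µL of DMSO holding N-(chloroacetoxy)succinimide (2 equivalents) and diisopropylethylamine (3 equivalents). Include DMSO-only and reagent-only wells to reveal background modification. Check conversion by LC-MS after 1 hour, then apply your choice from step 3.

5. Begin with 50 µM library and 0.5 µM protease in 25 mM HEPES pH 7.5 and 50 mM NaCl. Allow 24 hours at 4 °C for adducts to form, then measure intact masses.

6. Exclude compounds that label more than once, and never rank quenched and unquenched results together. Residual ester can acylate protein amines and may raise apparent labelling.

7. Select compounds that exceed their parent fragments on this protease and retest them purified, to tie the labelling to the product itself. Build the probe from the best confirmed compound.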